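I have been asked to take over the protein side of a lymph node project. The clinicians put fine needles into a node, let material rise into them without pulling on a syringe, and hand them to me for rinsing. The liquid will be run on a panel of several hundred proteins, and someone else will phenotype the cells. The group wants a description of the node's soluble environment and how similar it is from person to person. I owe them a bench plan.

A hasty result would make the node look poorer in proteins, and people more different, than they really are. I would get there by choosing the first pass for its clean appearance. With only microliters in the needle, rinsing means about a hundredfold dilution, and a weak collection loses proteins below the detection limit. The second pass tends to give a fuller, steadier profile even when it looks bloody. Its first flush will be my default sample.

I will ask for two passes into one node with fresh 23G needles. Each needle gets four flushes of 1 mL of ice-cold PBS, making eight separate tubes. After five minutes at 400 g, I will freeze each supernatant at −80°C. Only the cells get combined, because adding the weaker late flushes would water down the protein.

I will write down the color without excluding anything for it. To learn what blood actually contributes, I will load an identical needle from the donor's finger prick, flush it with 1 mL of PBS, and treat it like the aspirate. A subset of donors will do if money is tight, and serum at 1:100 offers another reference. Then I will fix one detection rule and count the proteins present in each aspirate but missing from its control. From the cytometry, I want to see few monocytes, MAIT cells, and Vδ2 T cells, and enriched follicular helper T cells.

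Support for this choice is slim, comes from healthy neck nodes, and does not cover a third pass. I should pilot both first flushes on that count, overall abundance, and between-donor correlation, especially if the site, gauge, disease status, or use of suction differs.

Even then, I cannot claim local secretion, since lymph and damaged cells also supply proteins. Naming a drained organ as the source would take a node from another region.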